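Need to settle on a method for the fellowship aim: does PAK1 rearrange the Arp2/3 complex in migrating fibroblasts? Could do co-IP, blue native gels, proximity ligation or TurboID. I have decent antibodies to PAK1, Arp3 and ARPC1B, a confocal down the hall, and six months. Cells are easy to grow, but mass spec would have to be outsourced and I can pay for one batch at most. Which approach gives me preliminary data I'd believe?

I'd use co-IP with PAK1 as bait. Arp2/3 is abundant and probably little of it is PAK1-bound, so an Arp3 IP or native gel could average away a real change. Proximity ligation and TurboID report only nearness, and I wouldn't stake your mass spec batch on TurboID.

PAK1 may bind too briefly to recover, so first pilot a few milligrams of lysate in 1% digitonin with phosphatase inhibitors, against IgG and PAK1 knockdown controls.

Scratch monolayers in a dense grid to enrich for migrating cells. Compare unscratched, scratched and scratched with 1 µM FRAX597 for an hour, remembering that it also hits PAK2 and PAK3. Blot inputs and eluates for all three proteins across three independent experiments. A changed Arp3/ARPC1B ratio with steady ARPC1B/PAK1 suggests rearrangement, though preferential binding to free ARPC1B could mimic it. Both subunits falling together just means less binding.

Blue native gels can catch pieces that accumulate after release. Run 10 to 20 µg on 4 to 16% gels and look for subcomplexes or free ARPC1B below the intact 220 kDa complex, checking early that both antibodies work on native blots.

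Alongside that, stain wound edges for Arp3, ARPC1B and actin, since a change confined to the leading edge could vanish in a lysate. Include 100 µM CK-666 as a control for loss of edge enrichment.

If IPs and gels show nothing after two months, reframe the aim around localization and phosphorylation, using Phos-tag gels for ARPC1B, a reported PAK1 substrate. Proximity ligation then becomes useful, given antibodies from different species and knockdown controls. Save the mass spec for triplicate IPs from your best condition and its control, using PAK1 as bait if the pilot works and Arp3 otherwise.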